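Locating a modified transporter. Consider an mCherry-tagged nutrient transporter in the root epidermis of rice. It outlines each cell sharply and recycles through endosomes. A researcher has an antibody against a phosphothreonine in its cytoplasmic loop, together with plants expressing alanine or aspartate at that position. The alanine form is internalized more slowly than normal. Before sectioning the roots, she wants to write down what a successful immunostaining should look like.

It is tempting to expect bright outlines in wild type and nothing in either mutant. Abundance, however, is a poor guide to modification. Slow uptake of the alanine form suggests that phosphorylated transporter is leaving the surface. If the phosphate is soon removed, a good antibody may show almost nothing.

The remedy is to make that pool accumulate. The researcher stains wild type with and without a recycling inhibitor, such as brefeldin A if mCherry responds to it, and measures intensity and tag overlap at the surface and inside. Internal signal should rise in wild type but not in equally treated alanine plants or knockouts lacking all cross-reacting relatives.

The aspartate form may behave in the opposite way to her intuition. If a blot shows that the antibody binds it, but barely binds alanine or dephosphorylated protein, it offers a permanent epitope. Its outlines can then stain while wild-type outlines remain dark, demonstrating that the antibody reaches the membrane.

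These expectations rest on limited evidence and need confirming in repeated runs. Because the inhibitor could itself induce phosphorylation, they do not establish what causes uptake.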